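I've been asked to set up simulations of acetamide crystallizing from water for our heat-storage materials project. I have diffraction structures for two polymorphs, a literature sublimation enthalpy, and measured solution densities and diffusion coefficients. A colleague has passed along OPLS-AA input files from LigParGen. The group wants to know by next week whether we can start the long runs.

Most people would minimize the cell, calculate a cohesive energy, and proceed if both looked sensible. Yet both can look fine for a model that cannot hold a crystal together in its proper order. LigParGen makes its own charges, so the reputation of tabulated OPLS-AA does not transfer. With urea, those stronger charges appear to yield a dense amorphous solid. Acetamide is also small and strongly hydrogen-bonded, but the evidence covers only urea, and LigParGen works for other molecules. I need to test it.

1. I'll compare the generated and tabulated charges, looking for a much larger contrast between hydrogen-bonding atoms. The tabulated model will be my control throughout.
2. The decisive run is a periodic crystal about five cells along each edge, held at room temperature and ambient pressure for no less than 10 ns, with each axis scaled separately.
3. I'll classify what remains. Equivalent axes wobbling around one mean are fine, while lasting separation with order intact means distortion. Disorder means an amorphous solid if the molecules neither translate nor rotate, and a melt if they are mobile. Modestly high crystal density alone won't disqualify a model.
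4. Once order is confirmed, I'll take mean potential energies, calculate E(crystal)/N − E(isolated molecule) for N molecules, and check the magnitude against the sublimation enthalpy.
5. To reveal trapping, I'll repeat from the second polymorph and at higher temperatures. These runs won't give a melting point, because periodic crystals superheat.
6. With one water model, I'll cover dilute to supersaturated solutions and examine density, radial distribution functions, and diffusion, taken as the mean-square displacement slope divided by six. Solutions that are both too dense and too sluggish suggest overbinding.

The long runs can start once a model keeps the experimental packing and behaves properly in water.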